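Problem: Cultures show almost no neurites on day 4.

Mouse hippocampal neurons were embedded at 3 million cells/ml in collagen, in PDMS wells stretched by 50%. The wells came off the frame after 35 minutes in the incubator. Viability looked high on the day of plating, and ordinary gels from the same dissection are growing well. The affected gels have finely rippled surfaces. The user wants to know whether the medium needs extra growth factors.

Neurons compressed inside collagen that has already set can look alive for hours, yet mostly die within three days. Being freshly dissociated does not protect them. The ripples point to buckling of a finished network, and the healthy ordinary gels argue against a medium fault. Stress passed through the matrix is the likely cause of death, although this is unproven.

To confirm the loss, repeat the live/dead stain now and measure metabolic activity, using the unstretched gels as the reference.

To fix it, make new gels and take them off the frame while they are partly liquid, about five minutes after loading at room temperature. Afterwards, warm them to 37 °C for 30 minutes and add the usual medium. Do not rely on reducing the stretch alone. Early release is tolerated even at 50%, whereas late release at lower strain is of unknown safety.

Tune the wait for each batch with fluorescent collagen, keeping the shortest that gives good alignment. Random fibrils suggest waiting slightly longer, and kinked ones suggest releasing sooner. Reassess survival no earlier than day 3.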